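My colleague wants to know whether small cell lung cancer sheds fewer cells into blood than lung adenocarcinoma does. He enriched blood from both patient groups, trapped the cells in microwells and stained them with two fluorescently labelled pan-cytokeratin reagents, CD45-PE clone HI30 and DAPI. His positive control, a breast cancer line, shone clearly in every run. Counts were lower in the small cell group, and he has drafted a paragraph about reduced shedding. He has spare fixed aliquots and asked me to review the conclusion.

The groups being compared may differ in cytokeratin content, and the only positive control is a bright line. Small cell tumours often contain little of the protein. Directly labelled antibodies can miss about nine in ten such cells while finding most bright ones, because recognising many isoforms does not guarantee enough light per cell. Equal shedding could therefore have produced his difference.

He should stain the spare aliquots from both groups indirectly, so that each primary collects several fluorescent secondaries.

1. Replace HI30 with the IgG2a CD45 clone 5B1. HI30 is mouse IgG1, like the cytokeratin primaries, so the secondary would turn leukocytes green. A general anti-mouse secondary would do so with either clone.
2. Immobilise and permeabilise the fixed cells. Work at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block.
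3. Add unlabelled CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes. Wash three times.
4. Add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes. Wash three times.
5. Image the wells and count nucleated cells that have cytokeratin and lack CD45.

Before using patient material, he should settle concentrations, exposures and thresholds with his dimmest lung line, unspiked donor cells and a control lacking cytokeratin primaries. He should then spike about 10, 100 and 1,000 cells of lines from each cancer type in replicate, calculate recovery as 100 × detected / spiked, and check linearity. If recovery is poor, counting before staining and comparing both stains on matched aliquots will separate lost cells from dim ones.

A quarter to a half of weakly expressing cells may still be missed, along with all that lack cytokeratin. Those expectations rest on limited cell-line evidence. He should claim reduced shedding only if the new difference exceeds what unequal recovery could plausibly explain.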